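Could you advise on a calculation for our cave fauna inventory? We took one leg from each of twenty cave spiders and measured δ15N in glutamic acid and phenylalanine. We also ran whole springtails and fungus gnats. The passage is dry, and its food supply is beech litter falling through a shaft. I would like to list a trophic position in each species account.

Start by subtracting phenylalanine δ15N from glutamic acid δ15N, and call the result D. Beech is a C3 plant and you have no algal input, so the producers start at about −8.4‰.

For springtails and gnats, calculate TP = 1 + (D + 8.4)/7.64. Keep values near 3 if you get them, because feeding on microbes adds a real step.

For the legs, calculate TP = 2 + (D + 8.4 − 1.89)/7.64. This is the choice that matters most. A spider apparently raises D just 1.9‰ above its food, a quarter of the normal rise. The first formula would therefore give it only a quarter of a level for its own feeding, and your inventory would be about 0.75 short.

Treat 1.89 as provisional, especially for web builders, and carry its standard deviation of 1.39‰ into your intervals. To check it, subtract the lowest prey's D from the spiders' D. Intermediate consumers enlarge that gap, so read it as a rough maximum for the spiders' own contribution.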